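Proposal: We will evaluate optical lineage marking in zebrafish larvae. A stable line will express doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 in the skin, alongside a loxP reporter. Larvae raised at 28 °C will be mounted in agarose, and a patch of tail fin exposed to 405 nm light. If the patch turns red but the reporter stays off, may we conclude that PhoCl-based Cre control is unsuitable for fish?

Review: This would judge a whole method by a version that asks its chemistry to succeed twice per molecule. Any shortfall is then squared, so that 20% separation at each of two independent sites gives 4% complete release.

Cre in the fin would need to lose an ERT2 anchor from each end, and redness shows the loss of neither. The same arrangement can photoconvert without recombining in stable, inducible human cells, perhaps through incomplete cleavage, although that version's Cre is also 16 residues short at the N-terminus. Its behaviour in fish is uncertain, but a negative result could lead the authors to abandon a usable method.

A fair test needs full-length Cre with its N-terminus free, one PhoCl, and then two ERT2 domains in tandem, so that a single separation releases the enzyme. Verify the reporter with constitutive Cre. Because higher expression increases dark recombination, use a brief doxycycline pulse at the lowest effective dose, which must be found afresh for larvae, and illuminate promptly after washout. Then compare switching after five to six days in untreated, light-only, doxycycline-only and doubly treated siblings.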